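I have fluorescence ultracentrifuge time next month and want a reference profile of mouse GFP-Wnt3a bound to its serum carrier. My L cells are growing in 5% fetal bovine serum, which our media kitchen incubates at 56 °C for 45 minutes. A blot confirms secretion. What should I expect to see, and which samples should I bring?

Expect mostly large Wnt3a assemblies and a weakened 7 S peak, because your kitchen's heating step compromises the carrier, afamin. Your current medium would make a poor reference. Obtain the same serum lot unheated, and condition three media using unheated serum, heated serum, and heated serum supplemented with purified afamin. Compare their fractional c(s) areas, looking for recovery at 7 S with supplementation. Use the unheated sample as your reference. About half its signal will still come from assemblies, which apparently remain capable of signaling and of dispersal by Wnt-binding proteins.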